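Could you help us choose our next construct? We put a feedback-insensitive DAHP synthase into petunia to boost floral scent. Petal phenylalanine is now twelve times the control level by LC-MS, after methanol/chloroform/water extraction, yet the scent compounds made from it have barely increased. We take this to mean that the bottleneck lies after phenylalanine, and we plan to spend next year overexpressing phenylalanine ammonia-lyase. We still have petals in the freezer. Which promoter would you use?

Remeasure before you clone anything. Your petals may be accumulating arogenate, and water partitioning converts about half of that to phenylalanine, potentially inflating your value severalfold. The bottleneck could therefore lie before phenylalanine.

Re-extract, replacing the water with cold 1% 2-amino-2-methyl-1-propanol, pH 10, and take up the dried aqueous phase in 80% methanol containing 1 mM NaOH. Use zwitterionic HILIC and count only the peak matching authentic phenylalanine, since later-eluting arogenate produces the same ion in the instrument. If the increase survives, pursue the lyase. If it collapses and arogenate is abundant, consider arogenate dehydratase.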